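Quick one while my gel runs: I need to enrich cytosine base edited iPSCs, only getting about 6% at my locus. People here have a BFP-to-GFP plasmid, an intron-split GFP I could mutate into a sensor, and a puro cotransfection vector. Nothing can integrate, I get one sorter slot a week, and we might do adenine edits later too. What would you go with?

Go with the BFP-to-GFP plasmid. It works transiently and reports cytosine editor activity, whereas puro only selects for transfection.

Cotransfect editor, reporter, reporter guide and locus guide, starting around 3:1:1:1 by mass, 48 hours before your sorter slot. Sort green cells into medium with ROCK inhibitor or CloneR, sequence part of the pool to decide how many clones to pick, and later confirm plasmid loss by PCR.

If you miss the slot, use puro at roughly 0.5 µg/mL for 48 hours from the day after transfection, alongside an untransfected kill control.

Leave the split GFP for now. The BFP conversion won't report adenine editing, but a stop-codon GFP is a simple sensor when you need one. To report both editors, change the split GFP's donor from GT to AC and validate it in your iPSCs, since single changes can stay green with consensus flanks.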